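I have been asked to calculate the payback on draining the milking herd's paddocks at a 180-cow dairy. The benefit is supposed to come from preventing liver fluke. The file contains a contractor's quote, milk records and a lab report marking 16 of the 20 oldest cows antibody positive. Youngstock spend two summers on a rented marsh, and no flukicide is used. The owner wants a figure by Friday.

Any payback assumes those paddocks transmit fluke, which I haven't established. Untreated infection from the marsh could keep many cows positive for years, so drainage might prevent nothing.

I'll request the numerical ELISA values, plot them by age, and add coproantigen and egg counts. Modest, declining antibodies with scarce eggs would favour leftover heifer infection. High antibodies in old cows, strong antigen results and several shedders would favour reinfection. These patterns are only suggestive, so Friday's figure stays conditional on seronegative cows seroconverting while grazing those paddocks alone. Meanwhile, I'll cost heifer control too.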